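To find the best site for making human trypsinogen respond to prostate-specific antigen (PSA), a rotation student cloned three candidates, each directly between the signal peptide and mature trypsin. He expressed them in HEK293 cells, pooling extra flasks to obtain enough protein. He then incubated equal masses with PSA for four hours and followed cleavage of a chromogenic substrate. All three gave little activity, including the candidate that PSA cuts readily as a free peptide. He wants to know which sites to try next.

Each site directly follows the signal peptide, which means that none of these constructs contains trypsinogen's acidic propeptide. Leaving that segment out can depress expression and cost around three quarters of the activity obtained after activation. Needing extra flasks and then seeing weak rates should therefore raise suspicion of the shared scaffold. Loading equal masses does not control for this, because equal masses can contain different amounts of activatable zymogen.

He should retest the same sites before choosing others. Each new construct should run from signal peptide through the whole native propeptide to the candidate site and then mature trypsin, with the tag last. Cleavage has to create the exact mature N-terminus, so the propeptide leaves with the upstream fragment.

Have him express old and new versions in parallel, report yield and specific activity as separate numbers, and include controls without PSA. Enterokinase must be absent because it still activates this design. The segment might help folding or site presentation, but the mechanism is unknown and its benefit may vary between sites. His paired constructs will show whether any candidate deserves rejection.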